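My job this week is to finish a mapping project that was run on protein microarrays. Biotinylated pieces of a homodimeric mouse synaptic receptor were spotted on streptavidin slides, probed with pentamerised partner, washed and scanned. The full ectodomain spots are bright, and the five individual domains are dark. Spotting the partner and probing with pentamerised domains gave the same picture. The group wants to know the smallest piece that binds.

Most people would first make Fc fusions to restore the dimer. But these slides, like plates, rely on pentamers and washing, so they could miss a domain with almost normal affinity. I will first immobilise all five dark fragments for surface plasmon resonance, alongside equimolar full ectodomain and a tag-only reference, and titrate freshly gel-filtered monomeric partner. A fragment that binds specifically and saturates with a near-intact KD holds the main site. Evidence for such recovery is thin, so folding and oligomer checks, then adjacent pairs and Fc fusions, remain my fallback.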